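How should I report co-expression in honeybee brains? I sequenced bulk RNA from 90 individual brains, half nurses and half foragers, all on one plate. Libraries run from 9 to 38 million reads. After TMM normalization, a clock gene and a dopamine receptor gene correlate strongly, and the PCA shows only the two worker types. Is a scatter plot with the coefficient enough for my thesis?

Best answer: First check whether both genes track library size. A gene whose log count has slope b against the log scaling factor keeps slope b−1 after scaling. Such leftovers can manufacture or mask a correlation, even with your PCA. TMM should share this weakness because it uses one factor per sample, though the errors may be smaller on one plate.

Take L as the log total of filtered raw counts, and calculate every normalized gene's Spearman correlation with it. With 90 brains, roughly 95% should sit within ±0.21, which is 2/√n. Plot your genes, A and B, against L, and compare rAB with the partial correlation:

(rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]

If dependence is negligible, keep TMM. Otherwise, correct gene-wise with RUV-III. Within each worker type, average the three largest libraries and, separately, the three smallest. Supply these pairs as pseudo-replicates, with housekeeping genes as initial controls. Remove the fewest factors that clear the dependence while keeping nurses and foragers distinct.

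Correction can also remove biology that tracks depth, so confirm the pair by qPCR.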